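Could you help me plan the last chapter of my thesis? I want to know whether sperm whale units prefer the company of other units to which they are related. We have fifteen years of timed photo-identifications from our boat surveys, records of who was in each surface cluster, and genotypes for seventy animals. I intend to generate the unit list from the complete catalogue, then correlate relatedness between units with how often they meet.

Spend most of your effort on that list. The standard rule keeps every link forever, so two units drifting together can become a single entry, erasing the very preference you want to study. Even when correctly separated, one such pair can produce most of a between-unit correlation.

1. Leave the genetics aside and draft units by connecting animals identified within two hours of each other in two or more years.
2. Rebuild each draft unit's network for every well-sampled year. Weight pairs by 2x/(a+b), with x the days they shared a coordinated cluster (within about 40 metres), and a and b their respective days identified.
3. Split these networks using eigenvector-based modularity. Scores above about 0.3 suggest real divisions, although placements with absolute eigenvector values under 0.1 are doubtful. Searching the pooled network for lone bridges would miss divisions crossed by many links.
4. Count the subsets' days together and apart annually. If they progress from separation to almost constant company, preserve both original units and note when they merged. If they come and go, keep one unit and name its modules.
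5. Test relatedness against shared membership by matrix permutation.
6. Within units whose adult females are all genotyped, permute relatedness against the fraction of periods with both whales identified in which they shared a cluster. Try two-hour and daily periods. Leave zero denominators missing and exclude pairs of mothers and their dependent calves, retaining the calves' other pairs. Expect little power in small units, and check whether modules match genetic mother-offspring clusters.
7. Run your between-unit permutation test with and without any merging pairs. If the correlation disappears without them, you cannot claim a general preference for kin.

Few cases underpin this advice, and step 4 has no validated threshold, so repeat the tests with subsets combined and separated. An undivided network from a thinly sampled year does not establish cohesion.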